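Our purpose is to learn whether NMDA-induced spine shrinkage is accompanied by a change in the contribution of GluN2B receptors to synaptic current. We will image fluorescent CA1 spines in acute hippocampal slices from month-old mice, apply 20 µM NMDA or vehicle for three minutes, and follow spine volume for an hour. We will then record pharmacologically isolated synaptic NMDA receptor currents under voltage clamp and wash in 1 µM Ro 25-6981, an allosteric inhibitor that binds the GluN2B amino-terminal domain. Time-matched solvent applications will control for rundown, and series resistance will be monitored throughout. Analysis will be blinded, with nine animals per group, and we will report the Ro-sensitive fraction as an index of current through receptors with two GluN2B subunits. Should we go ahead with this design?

Bath NMDA depolarizes neurons throughout the slice and can cause excitotoxic swelling as well as spine shrinkage. However, 20 µM for three minutes is a standard, mild treatment for inducing chemical long-term depression, and slices from month-old mice generally tolerate it. An hour of washing leaves ample time for the agonist to clear and acute desensitization to recover. Because the treatment reaches synapses broadly, the imaged spines and recorded inputs need not be identical to show that two changes accompany each other.

Ro 25-6981 also increases apparent glutamate affinity, so inhibitors of its class can block weakly, or even enhance current, at very low agonist concentrations. That could matter for responses to ambient glutamate. Here the measured current is synaptic, driven by cleft glutamate that briefly reaches about a millimolar, and inhibition should dominate. The drug is also added after imaging, so it cannot interfere with the induction of shrinkage.

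At 1 µM, Ro strongly inhibits receptors with two GluN2B subunits and largely spares those with two GluN2A subunits. It partly inhibits receptors containing one of each, which are common in CA1. The sensitive fraction is therefore weighted toward receptors with two GluN2B subunits without being an exact count of them. Reporting it as an index is consistent with that limit, and a shift involving mixed receptors would still bear on the stated question about GluN2B contribution.

Whole-cell recording dialyses the neuron, and Ro acts slowly, so rundown during wash-in could resemble block. The time-matched solvent applications measure that decline along with any solvent effect, while series resistance monitoring catches deteriorating access. Expressing block relative to each cell's own starting current also removes differences in absolute response size.

None of these effects is likely to undermine the blinded comparison between NMDA and vehicle groups. Go ahead with the design as planned.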